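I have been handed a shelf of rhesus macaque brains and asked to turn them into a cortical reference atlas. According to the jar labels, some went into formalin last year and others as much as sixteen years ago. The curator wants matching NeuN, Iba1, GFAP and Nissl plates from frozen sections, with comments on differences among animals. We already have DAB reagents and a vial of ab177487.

That vial is tempting, but in human cortex it can miss nearly every neuron after five years of fixation. Being a rabbit monoclonal guarantees nothing. I want a record in old tissue, and mouse ab104224 can manage about twenty years. Results differ even among human-tissue labs, so I must check macaque myself. I will try both on the oldest and newest brains, starting ab104224 at 1:5,000, and confirm neurons with Nissl.

I will compare darkness only between similarly fixed animals, since storage alone could fade NeuN, Iba1 and Nissl while deepening GFAP.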